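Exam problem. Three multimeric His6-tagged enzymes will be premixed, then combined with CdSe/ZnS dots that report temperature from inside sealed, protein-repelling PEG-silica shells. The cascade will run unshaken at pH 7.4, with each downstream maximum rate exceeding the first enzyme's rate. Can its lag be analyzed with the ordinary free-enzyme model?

Answer. Combining multivalent proteins with particles raises the question of mixing history, since swift, durable binding can make first contacts permanent. On accessible ZnS, adding enzymes in pathway order at 10-minute intervals can give more flux than premixing, and reverse order less, probably by changing neighbors. Laboratories' findings vary, so users of such surfaces should compare orders themselves.

That effect requires the tags to reach the ZnS. These shells cover it and repel protein, so the enzymes remain dissolved and diffusion erases any trace of addition order. Premix as usual and use τ = Σ Km,j/(Vj − v0), where v0 is the first enzyme's rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate.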